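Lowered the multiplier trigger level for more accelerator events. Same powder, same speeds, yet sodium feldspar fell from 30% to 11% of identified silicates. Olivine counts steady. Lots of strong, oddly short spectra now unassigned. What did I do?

You probably made the recorder trigger on the sodium peak. Feldspar's strong, early sodium signal can now start the record, so the first peaks are lost and the rest appear too early. The software then fails to assign them, while sodium-poor olivine behaves as before. Your missing feldspar is very likely in the unassigned pile.

1. Overlay a few short spectra on an old feldspar spectrum in raw flight time. If one shift, about the sodium flight time, aligns the peaks, you have your answer.
2. Recover them by keeping the old stretch factor and refitting the time offset on two or more surviving peaks, such as aluminium at 27, silicon at 28 or potassium at 39. Check that feldspar returns towards 30%, and exclude these records from sodium ratios.
3. If the heavy end is missing instead, an impact spike or light ion is triggering early and the window closes too soon. Lengthen the record, since those lost peaks cannot be recovered.
4. For the next run, trigger from the target charge or beamline pickup. If you need the multiplier trigger, set the pretrigger buffer longer than the sodium flight time, with a generous margin.

Failing that, restore the old threshold. Alternating short blocks at each setting will show whether the lower one gains you any usable events.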